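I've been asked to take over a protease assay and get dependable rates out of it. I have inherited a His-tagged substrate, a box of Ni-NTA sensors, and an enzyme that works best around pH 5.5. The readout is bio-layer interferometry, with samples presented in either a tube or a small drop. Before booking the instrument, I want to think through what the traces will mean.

The signal falls whenever protein leaves the sensor, whether it was cut or its acid-weakened tag simply let go. A 250 µL tube would give me both losses together. In a 4 µL drop, net leaching all but stops, probably through rebinding. So I'll wash off excess substrate in a tube for 60 seconds, wash in a fresh drop for 30, then replace that drop with enzyme and fit the early slope. I expect a level baseline, but the evidence is limited, so I'll confirm it with an enzyme-free drop.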